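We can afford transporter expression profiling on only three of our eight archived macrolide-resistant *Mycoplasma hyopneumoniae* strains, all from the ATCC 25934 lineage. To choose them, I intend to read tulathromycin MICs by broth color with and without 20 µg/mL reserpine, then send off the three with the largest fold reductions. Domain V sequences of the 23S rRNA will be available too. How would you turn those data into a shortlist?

A shortlist made that way could spend your budget on strains whose MICs fell simply because they grew poorly. Adding 20 µg/mL reserpine inhibits this lineage even when no antibiotic is present.

Screen at 5 µg/mL instead. Growth is normal at that dose, yet macrolide MICs can still fall a hundredfold or more in resistant strains with no detected target mutation. That knowledge comes from one medium, so check antibiotic-free tolerance first if yours differs.

Keep solvent equal across the paired series. Give every strain reserpine-only, solvent-only and untreated controls, and rank it only if all three change color together. Calculate the MIC without reserpine divided by the MIC with it, and repeat the assay. A consistent ratio of at least four makes the strain an efflux candidate, although it does not prove transport.

Keep candidates with domain V mutations eligible, as both mechanisms can coexist. Avoid labeling unshifted strains efflux-negative, since 5 µg/mL may not give the full shift. Send up to three candidates with the largest reproducible ratios at 5 µg/mL.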